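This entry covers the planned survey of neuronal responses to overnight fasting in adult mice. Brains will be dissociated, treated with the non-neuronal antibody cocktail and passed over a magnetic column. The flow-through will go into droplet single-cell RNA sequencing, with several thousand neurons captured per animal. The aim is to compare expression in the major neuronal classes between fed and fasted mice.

1. Confirm the readout. Depletion results vary between labs, and leftover endothelial cells or oligodendrocytes distort expression when their RNA is pooled with neuronal RNA. Here each cell is read separately, and neurons are plentiful.
2. Run the usual cocktail alone. Additional beads are unnecessary because unwanted cells can be discarded computationally.
3. Check cluster identities during routine annotation, using Map2 for neurons, Cldn5 and Pecam1 for endothelium, and Olig2 for the oligodendrocyte lineage. This reveals what your preparation carried over.
4. Exclude all non-neuronal clusters and compare fed with fasted animals within each neuronal class.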